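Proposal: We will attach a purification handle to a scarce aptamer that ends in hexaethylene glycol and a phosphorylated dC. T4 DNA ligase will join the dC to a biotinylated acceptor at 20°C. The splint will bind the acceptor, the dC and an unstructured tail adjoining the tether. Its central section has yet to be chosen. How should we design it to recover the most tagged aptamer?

Review: Aptamer folding would normally be the concern, but your splint binds an unstructured tail. The open choice matters more, because it sets the distance a flexible link must span. A rigid filler may seem a good support, yet if it is too long it can prop the reacting ends apart.

Here the tempting filler is a run of adenines, which stack like a helix. Probably for that very reason, six of them leave nearly all the substrate unligated, and your aptamer would be lost in the wash.

Choose unpaired bases that fit the tether or can loop out. Two thymidines match its typical 19 Å span and give about 90% in six hours on a short model junction. Don't omit the spacer, which also ligates poorly. If you need six positions, thymidines beat adenines about fortyfold, but allow 20 hours. Otherwise use two, with ligase slightly above substrate and ATP at or below 33 µM, and check a small aliquot first.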